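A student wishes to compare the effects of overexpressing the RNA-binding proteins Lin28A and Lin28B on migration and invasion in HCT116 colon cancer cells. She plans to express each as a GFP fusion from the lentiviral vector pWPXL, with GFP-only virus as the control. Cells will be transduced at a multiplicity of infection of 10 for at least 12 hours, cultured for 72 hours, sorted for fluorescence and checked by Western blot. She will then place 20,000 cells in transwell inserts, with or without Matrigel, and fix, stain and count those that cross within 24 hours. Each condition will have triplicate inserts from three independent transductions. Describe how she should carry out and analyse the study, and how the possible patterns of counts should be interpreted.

I first wonder whether GFP could disable either protein. It would have to obstruct the cold-shock domain or zinc knuckles, but these fold independently and have flexible flanking regions, so a terminal tag is unlikely to abolish binding. A full-length band with reduced mature let-7 would make a negative result convincing.

Next I consider handling. Virus, any polybrene, sorting and trypsin can all temporarily impair attachment, but the control shares these stresses, and recovery after sorting should leave little difference. Matrigel supplies growth factors and retains stain, which matched coating and swabbing handle.

Could Lin28-driven growth masquerade as movement? Even shortening doubling time from 21 to 18 hours adds only roughly 15% more cells in a day, so this matters only for small effects.

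I would proceed as planned, sorting for comparable fluorescence and allowing recovery. She should seed 20,000 viable cells in serum-free medium above serum-containing medium on 8 μm membranes, with a parallel plate for cell number. At 24 hours she should swab, fix, stain and count predetermined fields. She should average the triplicates and compare the three constructs by ANOVA, blocking by transduction (n = 3).

Increases over GFP in both assays indicate greater motility, while a disproportionate Matrigel increase indicates additional invasiveness. Decreases indicate suppression if viability holds. Differences between Lin28A and Lin28B at comparable anti-GFP band intensities indicate different potency, and unchanged counts mean no detectable effect under these conditions.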